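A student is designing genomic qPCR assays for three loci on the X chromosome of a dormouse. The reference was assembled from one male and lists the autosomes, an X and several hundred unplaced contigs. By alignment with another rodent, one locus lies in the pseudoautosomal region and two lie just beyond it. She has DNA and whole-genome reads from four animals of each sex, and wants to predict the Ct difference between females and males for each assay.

**1. Can she predict the results from the coordinates?**

No. The sequenced male had a Y, and megabases of it may have been assembled into the X or an autosome. A locus labelled X could be absent from females, whatever another rodent's boundary suggests.

**2. How should she assign each locus?**

She should divide each animal's depth by its autosomal depth, keep zero-coverage sites, and plot the female:male ratio in windows. The whole-X average would hide a misplaced block. A local ratio near two means X-specific sequence, with normalised Ct one cycle earlier in females. A ratio near one suggests pseudoautosomal or autosomal sequence, with equal Ct. A ratio below about 0.3 marks candidate Y, with no specific product expected in females.

**3. What would confirm a Y candidate?**

Every male should have coverage, every female should have much less, and PCR should give a male-only product with primers that avoid any similar X copy. Mismapped reads can lift true Y above 0.3, so loci with intermediate ratios stay unassigned until she tests them too.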